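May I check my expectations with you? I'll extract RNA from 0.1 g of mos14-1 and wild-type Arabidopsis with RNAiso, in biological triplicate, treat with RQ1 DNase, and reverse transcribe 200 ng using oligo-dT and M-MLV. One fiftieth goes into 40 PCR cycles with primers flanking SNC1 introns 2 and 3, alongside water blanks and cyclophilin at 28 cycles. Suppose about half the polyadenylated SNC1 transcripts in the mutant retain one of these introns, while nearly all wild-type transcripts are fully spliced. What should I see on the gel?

The obvious expectation is one strong band at the fully spliced size in wild type, and that same band plus one or two larger products in the mutant. Each would be longer by the length of the retained intron, so the number you resolve depends on whether both introns are affected and how much they differ in size.

What could undo that? My first thought is genomic DNA, since it also contains introns, 40 cycles can pick up traces, and water blanks wouldn't reveal it. But you're treating with DNase, and any residue has no reason to favour all three mutant samples. Also, with primers spanning both introns, genomic DNA would give a product containing both, which is larger than either single-retention product.

Then there's the cycle number. Forty cycles will probably reach plateau, and the shorter, spliced product tends to amplify better, so the intensities needn't come out at 50:50. Could that hide the retained forms? They start as half the template, so with an extension time long enough for them, a modest bias won't erase them. Nor would it turn a trace of retention in wild type into a major band, since it works against the longer products.

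So your expectation holds. You should see clear, larger intron-retaining bands alongside the spliced band in each mos14-1 replicate, almost exclusively the spliced band in wild type, similar cyclophilin bands throughout, and empty water lanes.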